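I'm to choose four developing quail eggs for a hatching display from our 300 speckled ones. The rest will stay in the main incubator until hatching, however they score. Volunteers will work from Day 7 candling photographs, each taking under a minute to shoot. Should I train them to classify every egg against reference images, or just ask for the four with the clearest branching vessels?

Chilling is the obvious worry, but a minute outside the incubator is harmless.

What gives me more pause is having novices look for fine detail behind a mottled surface, where they may overlook much that is there. With spotted eggs, insisting on vessels can get living embryos labelled dead, probably because markings and the photograph hide them. That may well happen to dozens of ours.

To do damage, though, a missed embryo has to enter a mortality figure or be thrown away. I'm reporting no rate, and every unchosen egg carries on incubating. I need only four convincing positives out of 300, and it doesn't matter which four. I'll ask for the clearest vessel networks and move those eggs to the display.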